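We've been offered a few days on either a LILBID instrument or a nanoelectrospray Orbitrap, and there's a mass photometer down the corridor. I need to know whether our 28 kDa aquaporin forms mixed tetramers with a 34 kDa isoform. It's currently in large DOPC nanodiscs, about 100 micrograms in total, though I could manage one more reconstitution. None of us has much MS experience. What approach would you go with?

I'd take the LILBID time. It tolerates nanodiscs well, and raising the laser energy strips lipid and breaks the complex into subcomplexes. Your possible tetramers are 112, 118, 124, 130 and 136 kDa, and a 62 kDa dimer between the 56 and 68 kDa homodimers would be good evidence of mixing even if the tetramers stay blurred. The Orbitrap has much better resolution, but large nanodiscs give spectra that are hard going for beginners.

The main trap is that a large disc can hold two different homotetramers. I'd use the remaining reconstitution for smaller discs, such as MSP1E3D1, with roughly five to ten discs per tetramer to favour single occupancy, then remove the empties through a tag on the aquaporin. Check the exact scaffold mass first, because at about 30 to 33 kDa it falls near your monomers and its dimer can mimic your mixed dimer. The tighter MSP1D1, at about 22 to 25 kDa, avoids that if your tetramer fits. The isoforms should be coexpressed, since assembled aquaporins are unlikely to swap subunits.

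I'd also try DMPG for that reconstitution. In LILBID, large DOPC discs leave enough lipid on the scaffold to smear its peak across your monomers. DMPG tends to leave roughly half as many lipids, and smaller discs help too, whereas DOPG, DOPS or DMPC is unlikely to gain you much. The benefit is less certain with protein in the disc, and lipids can alter assembly, so check on a small portion that the aquaporin stays tetrameric and, if you can assay it, active in DMPG.

Keep half of your present sample as a backup. Aim for about 10 µM complex, allowing 5 to 10 µL per run, and exchange into ammonium acetate on the day at the concentration the host recommends. Try that on a small aliquot beforehand. Bring matching empty discs and, if you can, each isoform alone plus a mixture of the two made after reconstitution. Run a series from low to high laser energy on each.

Use the mass photometer beforehand, at about 10 to 20 nM, to check for aggregates and double occupancy. It won't resolve 6 kDa steps against the variation in lipid content.

I'd switch to the Orbitrap if an experienced operator will run it and the protein is stable in a detergent such as C8E4, as that gives the best view of all five species. Either way, pulling down one isoform in detergent and blotting for the other is a cheap independent check.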